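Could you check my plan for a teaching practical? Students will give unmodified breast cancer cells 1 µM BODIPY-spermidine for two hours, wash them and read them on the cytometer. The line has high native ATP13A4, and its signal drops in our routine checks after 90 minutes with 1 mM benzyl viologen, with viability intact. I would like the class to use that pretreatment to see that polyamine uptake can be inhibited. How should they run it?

Go ahead with benzyl viologen. It can fail when carried into another cell background where overexpressed ATP13A4 drives uptake, and that would call for the competing substrate MGBG. Your class is measuring native uptake in a line that already responds, so the concern does not apply.

Have students pretreat matched wells with vehicle or 1 mM benzyl viologen for 90 minutes, then label and wash as planned. They should gate on live cells, subtract unstained background, and report the fraction of uptake inhibited as 1 − treated/vehicle.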